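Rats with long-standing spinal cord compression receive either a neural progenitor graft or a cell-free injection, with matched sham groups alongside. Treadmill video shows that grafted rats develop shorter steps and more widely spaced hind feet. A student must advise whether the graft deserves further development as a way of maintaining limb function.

1. What could a quick verdict get wrong? It could rank the groups backwards, because a graft might preserve strength while causing pain that makes rats guard their steps.

2. What should the student measure? She should track touch and heat withdrawal alongside gait, then rank capacity against shams using swimming, which unloads the feet, and rotarod, saved for the end lest training provide rehabilitation.

3. What would suggest guarding? Grafted rats would be more sensitive but perform better. Support is scant and comes from mice, so she should repeat the videos under non-sedating analgesia.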